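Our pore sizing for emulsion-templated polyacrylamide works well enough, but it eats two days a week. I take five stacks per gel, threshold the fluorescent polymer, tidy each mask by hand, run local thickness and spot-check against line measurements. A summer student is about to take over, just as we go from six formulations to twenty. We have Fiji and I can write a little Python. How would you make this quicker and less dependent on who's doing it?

I'd replace the hand tidying with one Fiji batch macro, since that step probably accounts for most of the time and operator variation. Have it open files through Bio-Formats, apply a 3D median filter of one or two pixels, threshold with Otsu on the stack histogram, remove specks below a fixed volume and run Local Thickness on the pores. Specks inside pores matter most, because they count as walls and sharply reduce measured diameters, even when they are real polymer. Remove them in 3D, since struts can look like islands in one slice, and keep the unfiltered mask for porosity. Resample to isotropic voxels before Local Thickness, and crop away depths where the signal fades.

Tune it on about ten stacks you've already corrected, spanning fine to coarse, then test on ten others. If it agrees within about 5 to 10% and preserves the ranking, freeze the settings. If thresholding can't cope, train one Labkit or ilastik classifier across formulations. If pores merge through windows, local thickness usually copes without splitting them.

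Run it overnight, saving an overlay and a CSV per stack, and use Python to summarise by gel and flag outliers. The student then only passes or fails overlays against written examples, including one with specks left inside pores, with line measurements on one stack in ten.

Give them saved microscope settings and fixed imaging positions too. Finally, check whether three stacks per gel reproduce your existing means from five. If so, you cut imaging by 40%.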